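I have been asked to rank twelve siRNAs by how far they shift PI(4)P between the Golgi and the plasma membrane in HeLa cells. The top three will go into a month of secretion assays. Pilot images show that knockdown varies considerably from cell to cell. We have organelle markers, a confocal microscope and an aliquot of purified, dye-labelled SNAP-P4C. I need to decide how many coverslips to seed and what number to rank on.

My first thought was to seed two sets, with digitonin for the Golgi and saponin for the surface. But that rule comes from PI(4)P antibodies. Recombinant P4C shows the plasma membrane, Golgi and endosomes together in cold saponin. Splitting would leave me dividing one cell's Golgi signal by another cell's surface signal, with different knockdown in each.

One set will do, then. The reason the reagents differ is unsettled, so I will keep the recipe whole.

I will add 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, warmed to 37°C, and leave it for 20 minutes at room temperature. After two rinses comes a 20-minute quench in PBS with 50 mM ammonium chloride. Then I move onto ice and wash with cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2). Staining takes 45–60 minutes on ice in that buffer with 5% BSA, 0.5% saponin and 500 nM probe. After three cold washes, I post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

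I need markers for all three compartments, so that endosomes stay out of my other masks. Each cell's score is its mean Golgi intensity divided by its mean plasma membrane intensity, both background-subtracted. I will rank by the change from non-targeting controls.

Support for seeing the pools together is mostly qualitative, so I should test the score first. A 30-minute treatment at 100 nM should raise it with GSK-A1 and lower it with PI4KIIIβ-IN-10, while PI-273 should dim endosomes and some Golgi signal. I will also compare weak GFP-P4C expressers live and after staining to check preservation. Even then, the ranking reflects relative amounts of unoccupied lipid, since detection may differ between compartments.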